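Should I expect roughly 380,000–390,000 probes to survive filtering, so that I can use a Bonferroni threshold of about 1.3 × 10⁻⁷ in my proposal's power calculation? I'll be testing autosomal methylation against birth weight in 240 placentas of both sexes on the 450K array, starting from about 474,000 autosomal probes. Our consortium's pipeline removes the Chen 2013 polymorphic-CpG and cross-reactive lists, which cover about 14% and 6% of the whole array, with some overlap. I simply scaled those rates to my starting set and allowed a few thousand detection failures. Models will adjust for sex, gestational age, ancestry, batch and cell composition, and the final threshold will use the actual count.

Removing 14% and 6% from 474,000 with no overlap leaves about 379,000 probes. Chance overlap raises that to about 383,000, and greater overlap would add a little more. After a few thousand detection failures I land near 380,000, at the lower end of your range, and 0.05 divided by that is 1.32 × 10⁻⁷.

I wonder whether any step removes more than this arithmetic allows. Bisulfite conversion reveals methylation but also simplifies the sequence, encouraging probes to bind elsewhere, including on the sex chromosomes. That matters with placentas of both sexes, but it is what the cross-reactive list addresses, and you have already counted that loss. Conversion also damages DNA, so poor samples could increase detection failures. Yet even 10,000 extra failures would only move the threshold to 1.35 × 10⁻⁷, slightly in your favor.

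Restricting the analysis to autosomes changes the population to which the whole-array percentages apply. However, autosomal probes make up nearly 98% of the array, so even quite different rates on X and Y would shift your count by only a few thousand. The polymorphism filter may discard sites that do not vary in your cohort, but it is a fixed list, so neither ancestry nor placental tissue changes how many probes it removes.

Adjustment for sex, gestational age, ancestry, batch and cell composition uses degrees of freedom and absorbs some variation in birth weight. That bears on the adjusted effect you can detect, but it leaves the number of tests unchanged. Correlation between neighboring probes likewise makes Bonferroni conservative without invalidating it.

Across 370,000 to 390,000 probes, the threshold runs from about 1.35 to 1.28 × 10⁻⁷, and the two-sided critical z stays near 5.28. No plausible counting error would noticeably change the power of 240 placentas, and the final analysis will use the actual count anyway. I would write approximately 380,000 probes and 1.3 × 10⁻⁷ into the proposal and go ahead with the calculation.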